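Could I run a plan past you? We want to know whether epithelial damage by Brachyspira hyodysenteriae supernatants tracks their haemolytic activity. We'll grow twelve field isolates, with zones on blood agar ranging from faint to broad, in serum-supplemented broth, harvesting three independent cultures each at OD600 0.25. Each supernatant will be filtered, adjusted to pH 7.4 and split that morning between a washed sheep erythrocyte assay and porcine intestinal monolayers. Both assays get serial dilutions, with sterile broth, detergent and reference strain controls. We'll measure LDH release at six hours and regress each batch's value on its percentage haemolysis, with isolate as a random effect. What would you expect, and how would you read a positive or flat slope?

I would expect a positive but scattered relationship, with more confidence in its direction than its strength. Epithelial cells can repair membrane lesions that would burst an erythrocyte, so they will probably need more concentrated supernatant, and your weakest isolates may sit at background.

Fermentation products could injure the cells independently, but at OD600 0.25 I would expect acetate and butyrate in the low millimolar range. Once neutralised, that is unlikely to rupture many cells in six hours. Serum contributes its own LDH, which matched dilutions of sterile broth will reveal. Haemolysin decay should also matter little, since both assays receive the same material on the same morning.

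Saturation comes closer to mattering, because supernatants differing tenfold in potency can both give complete haemolysis. Your dilution series already covers this by showing where batches can be compared at a common dilution. The firmer limit is that 36 cultures represent only twelve isolates. A correlation between isolates would need to be around 0.6 to stand clear of noise, although your spread from faint to broad zones gives a strong relationship a fair chance of appearing.

I would run it as planned. A positive slope would mean that epithelial damage tracks haemolytic activity, though it could not separate the haemolysin from other factors released alongside it. A flat slope with a narrow interval, a good spread of haemolysis and LDH above broth background would suggest that something else drives the damage, whereas a wide interval would be inconclusive. If LDH stays at background while detergent releases it normally, the supernatants caused no detectable lysis at that dose within six hours, which leaves slower or sublethal injury open.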